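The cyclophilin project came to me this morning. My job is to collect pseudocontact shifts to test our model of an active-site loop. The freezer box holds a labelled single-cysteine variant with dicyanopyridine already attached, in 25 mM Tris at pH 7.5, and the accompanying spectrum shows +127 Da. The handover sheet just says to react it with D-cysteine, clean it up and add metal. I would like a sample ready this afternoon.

That sheet omits the two numbers that decide whether I get a chelator: 300 mM NaCl and 0.5 M cysteine. My instinct from other cyanopyridines would be about 10 mM, but here that is unlikely to convert either nitrile by tomorrow without salt, and would manage only one with it. The stock has no NaCl, so I must add it deliberately.

I will set up 50 µM protein with those two ingredients, 50 mM Tris-HCl and 10 mM TCEP, correct the pH to 7.5, and leave it for 30 minutes at 25 °C.

Perhaps salt screens charge repulsion, but that is unproven, and my protein may respond differently. The mass will tell me. I want +335 Da in total, whereas +231 Da sends me back to my salt and cysteine arithmetic before I try a longer incubation.

Low-salt NMR buffer comes after that check. I will then include the tag's 6850 M⁻¹ cm⁻¹ in my A280 calculation and stop the lanthanoid titration near 0.6 equivalents.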